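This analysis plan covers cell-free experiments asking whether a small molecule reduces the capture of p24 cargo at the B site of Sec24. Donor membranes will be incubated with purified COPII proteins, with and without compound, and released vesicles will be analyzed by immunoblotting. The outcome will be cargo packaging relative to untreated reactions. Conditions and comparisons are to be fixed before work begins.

Each cargo band arises from vesicle yield combined with capture, in which B-site arginines hold the export signal's carboxylate. Acetate binds those arginines in human Sec24a crystals grown at 500 mM acetate, so the 110–160 mM in conventional buffers could reduce both capture and apparent inhibition.

We will therefore use chloride, which supports budding, although its advantage over acetate is unmeasured. The final wash and reaction will contain 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2. Coat stocks will contain 500 mM NaCl. We will include no-coat controls and normalize p24 to a B-site-independent cargo, such as syntaxin 5 for Sec24d.

Should acetate be required, three membrane batches will each be split between matched acetate and chloride buffers and tested with 10 mM sodium 4-phenylbutyrate or 10 mM NaCl, alongside no-coat controls. Absent inhibition in both will prompt troubleshooting. Matching baselines with clear, similar inhibition will permit acetate. A lower baseline or weaker inhibition in acetate, whether from competition or a general anion effect, will commit us to chloride.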